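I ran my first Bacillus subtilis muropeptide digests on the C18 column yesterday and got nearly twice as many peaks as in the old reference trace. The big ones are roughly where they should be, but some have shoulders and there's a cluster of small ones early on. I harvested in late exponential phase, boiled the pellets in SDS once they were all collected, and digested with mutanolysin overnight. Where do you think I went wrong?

My best bet is autolysis while the pellets waited. B. subtilis starts digesting its wall soon after harvest, which would give extra peaks and small early fragments. However, you don't mention borohydride reduction, and if you skipped that, fix it first.

1. To prevent autolysis, chill each culture rapidly, spin briefly at 4 °C, and immediately drip the resuspended pellet into boiling SDS, at 4% final for 30 minutes.
2. Missing or incomplete reduction leaves two anomers per muropeptide, giving doublets and shoulders. Add an equal volume of 0.5 M borate at pH 9 and fresh sodium borohydride to about 5 mg/ml. After 20 to 30 minutes, adjust to pH 3 to 4 with phosphoric acid, slowly because it foams.
3. Leftover protein, nucleic acid or teichoic acid can add peaks, so match the reference's cleanup steps.

To tell these apart, reduce some leftover digest and run it beside the original and an enzyme-only blank. Peaks that merge were anomers, peaks in the blank come from reagents, and strong absorbance at 260 nm suggests nucleic acid. If extras remain, compare an immediately boiled pellet with one left waiting. Should both look alike, get masses on the extra peaks, as your column may simply resolve amidation variants that the old one merged.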